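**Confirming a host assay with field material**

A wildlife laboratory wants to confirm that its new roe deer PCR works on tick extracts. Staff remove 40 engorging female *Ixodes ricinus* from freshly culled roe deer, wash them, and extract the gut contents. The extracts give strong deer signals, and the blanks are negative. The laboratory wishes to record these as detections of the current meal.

That reading is correct. Meal assignment becomes uncertain in questing adults, where larval DNA can survive two molts and appear about as often as nymphal DNA, either alone or beside it. Evidence for this is limited and differs among laboratories, so check it with ticks of known feeding history before interpreting questing adults.

These females, however, were removed while feeding. Their host was observed, and their guts hold its fresh blood. Record roe deer as the current host, and report the fraction of extracts testing positive, with no adjustment for earlier meals.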